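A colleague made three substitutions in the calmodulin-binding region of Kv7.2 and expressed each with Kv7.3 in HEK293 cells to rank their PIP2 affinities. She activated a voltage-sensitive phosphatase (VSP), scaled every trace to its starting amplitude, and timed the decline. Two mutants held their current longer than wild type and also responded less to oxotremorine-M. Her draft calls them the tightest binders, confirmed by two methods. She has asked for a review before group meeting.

The recordings support reduced sensitivity to depletion, but the ranking could be upside down. Decay reflects affinity only when channels equilibrate rapidly with PIP2 or a mutation mainly alters unbinding. Slower exchange in both directions could protect a channel in both of her assays even if it needs extra PIP2, so one does not confirm the other.

Her first move should be to reopen the unscaled traces and look for small starting currents. The revision then needs this work.

1. Transfect every construct, including wild type, with and without the PIP2-synthesizing kinase PIP5K. Hold channel DNA and subunit ratios fixed.
2. Record pA/pF at a saturating voltage such as +40 mV. Activation midpoints will not do, as they may shift equally in all constructs.
3. Compute F, the mean density with PIP5K divided by the mean without it. Higher F suggests lower apparent affinity. Compare only like subunit compositions, bootstrap the differences, and tie unresolved pairs.
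4. Measure surface expression and include a pore mutant as a control. A small current restored to wild-type levels supports a greater PIP2 requirement. List partial rescues apart, since very weak binding and faulty conduction, coupling or trafficking all remain possible.
5. In separate VSP cells, apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Take decay and recovery half-times, since the curves may be sigmoidal.
6. Read high F with fast decay as lower apparent affinity, and low F with healthy basal current and slow decay as higher. High F with slow decay and slow recovery suggests a greater requirement with altered kinetics. Derive no dissociation constant from the rates.

Evidence for that last pattern is narrow, and slowed exchange is still a hypothesis. Because rescue cannot distinguish binding from gating, she should check her key rankings with diC8-PIP2 concentration-response curves in excised patches.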